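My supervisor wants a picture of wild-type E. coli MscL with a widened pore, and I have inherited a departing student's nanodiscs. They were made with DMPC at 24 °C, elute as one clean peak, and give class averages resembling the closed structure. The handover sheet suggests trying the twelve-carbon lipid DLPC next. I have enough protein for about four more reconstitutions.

Going shorter assumes that a disc behaves like a patch of liposome, and I should not spend my protein on that assumption. Closed channels are what DMPC discs normally give. Expansion is favored by DSPC, with its saturated eighteen-carbon chains, assembled well below its melting point of roughly 55 °C. Perhaps too few lipids enter and must spread to fill the scaffold, though that remains a hypothesis.

I will make two DSPC and two DOPC preparations, each at one channel to one MSP1D1 to 80 lipids. They get 40 minutes on the bench, a night with detergent-adsorbing beads at 4 °C, and nickel purification. Simply chilling the old DMPC recipe would not be enough.

Using protein spin-labeled at a tolerant position on a moving helix, I can compare all four by DEER with the distances simulated for closed MscL. If both DSPC samples overlap that prediction less and lie further from it than the controls, I will purify more wild type for grids. I expect a mixture of partly expanded shapes.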